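In a mouse placenta, spaces full of maternal blood can glow with a label meant for fetal vessels. The genetic driver Cdh5-CreERT2 marks vessel lining, but here it also marks the trophoblast bordering those spaces, probably because trophoblast expresses Cdh5 too.

Or take the two-marker sort that isolates glial progenitors from spinal cord. Apply it to embryonic rat dorsal forebrain and you get mostly neurons, which have the same surface profile. Sorting more strictly keeps them. Both labels have met cells they were never tested against.

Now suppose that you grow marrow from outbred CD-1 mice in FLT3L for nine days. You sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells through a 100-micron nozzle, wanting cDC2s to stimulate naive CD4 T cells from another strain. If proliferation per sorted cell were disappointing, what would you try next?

You might tighten the MHCII gate. But you are trusting a marker rule among unsurveyed cells, and anything that truly shares it will stay, as the neurons do. Weak stimulators would then be counted as cDC2s, as trophoblast is counted as vessel, and you would underrate the real ones.

We know of such cells in C57BL/6 cultures. About half this gate can be CD115+ CX3CR1+ DC precursors, which take up plenty of antigen but prime poorly. In CD-1 mice that remains a suspicion, so stain cold for CD115, CX3CR1 and CD83. Sort the double positives, and divide the CD115− CX3CR1− cells into CD83+ mature and CD83− immature fractions. Titrate each against T cells for three to five days, tracking survival. If strong priming lies with the double negatives, use those as your cDC2s.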